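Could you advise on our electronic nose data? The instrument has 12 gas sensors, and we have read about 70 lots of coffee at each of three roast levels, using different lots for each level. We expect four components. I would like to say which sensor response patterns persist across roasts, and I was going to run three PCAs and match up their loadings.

Matching could make persistent patterns look roast-specific. Three PCAs pick up three different sets of noise, and even the most favorable rotation often leaves a truly identical pattern short of the usual .95 congruence. Ask instead how much fit you lose by making patterns identical.

Standardize within roasts and fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ jointly, where C contains 4−s common loading columns and Bᵢ contains s columns for roast i. Seed C from a pooled PCA and Bᵢ from the residuals. Take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set the scores to Fᵢ = √nᵢ·UVᵀ for nᵢ lots. Re-estimate C by regressing all readings on the common scores, and Bᵢ by regressing that roast's readings on its specific scores. Cycle to convergence from several starts.

Plot explained variance R(s) for s = 0 to 4. Pick the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], judging the two ends by eye. C, rotated on its own, gives your persistent patterns.

Near matches can be absorbed into C, and performance with just three groups is uncertain, so try simulated readings with known sharing first.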